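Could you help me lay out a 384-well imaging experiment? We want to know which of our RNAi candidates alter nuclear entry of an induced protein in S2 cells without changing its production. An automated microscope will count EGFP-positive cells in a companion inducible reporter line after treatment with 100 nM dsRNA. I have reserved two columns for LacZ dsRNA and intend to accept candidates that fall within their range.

Give some of those wells to three other conditions: untreated cells, buffer only, and an identically made, unrelated dsRNA free of predicted 19-nucleotide matches to fly transcripts. A non-targeting dsRNA can itself cut reporter expression in fly cells, whichever instrument counts them. Extra LacZ replicates would only define that lowered level more precisely, and candidates with the same defect would land inside your range.

1. Pilot the four conditions on one plate, with both dsRNAs at 100 nM and uniform induction and exposure.
2. Extract percent positive and single-cell intensity from three independent runs.
3. Keep LacZ if both dsRNAs sit well inside your allowed margin around untreated cells.
4. If they sink together, retain a dose-matched reference and try lowering the concentration. Inspect handling if buffer wells sink too.
5. If LacZ sinks alone, use the unrelated dsRNA instead. Screeners have made this change before, albeit without testing in parallel that the bias goes away. Then image your accepted candidates again beside the new control, for both expression and nuclear entry.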